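Anyone growing fly cells would assume that complete medium is complete. Yet overexpressed Hedgehog protein consumes cholesterol as it matures, and these cells cannot make any. When the medium provides too little, precursor stays inside, and poor secretion gets blamed on the protein's membrane anchor. A limit on supply is thus recorded as a property of the molecule.

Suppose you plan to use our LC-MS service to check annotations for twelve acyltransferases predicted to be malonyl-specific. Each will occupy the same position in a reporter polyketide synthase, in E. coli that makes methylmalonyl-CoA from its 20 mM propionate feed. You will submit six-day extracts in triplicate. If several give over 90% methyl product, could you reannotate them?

Your screen also adds a consumer and trusts the culture to provision it. If the provision falls short, output reflects availability as much as preference. Malonyl-CoA is your cholesterol: E. coli does make it, but keeps little free, while propionate boosts its competitor. A correctly annotated malonyl domain can therefore give mostly methyl product, and you would be replacing a right label with a wrong one.

We ask users to list such domains as undetermined until retested with more malonyl-CoA. Unlike cholesterol, the supplement needs help getting in and being activated, so use a host expressing the importer MatC and ligase MatB. Feed 20 mM neutralized sodium malonate alongside the propionate, which can move the ratio more than a hundredfold. Send extracts with and without the genes and the malonate, and base your assessment on the fully supplemented cultures.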